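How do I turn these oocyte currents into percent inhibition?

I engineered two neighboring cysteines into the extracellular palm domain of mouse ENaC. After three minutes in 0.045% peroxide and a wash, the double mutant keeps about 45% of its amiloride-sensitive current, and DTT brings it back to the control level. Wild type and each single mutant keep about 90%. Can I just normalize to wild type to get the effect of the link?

Yes, you can. That normalization exaggerates a link's effect when peroxide also inhibits through one unpaired cysteine, which shows up as an extra, DTT-resistant loss in a single mutant. Both of your singles match wild type, so there is no reason to change oxidants or correct further.

Using the fractions of current remaining, inhibition is 1 − R_double / R_wildtype = 1 − 0.45 / 0.90, or 50%. Persistence after washing and recovery in DTT support a link. Describe this as inhibition of whole-cell current, because you have not measured what fraction of the channels linked.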